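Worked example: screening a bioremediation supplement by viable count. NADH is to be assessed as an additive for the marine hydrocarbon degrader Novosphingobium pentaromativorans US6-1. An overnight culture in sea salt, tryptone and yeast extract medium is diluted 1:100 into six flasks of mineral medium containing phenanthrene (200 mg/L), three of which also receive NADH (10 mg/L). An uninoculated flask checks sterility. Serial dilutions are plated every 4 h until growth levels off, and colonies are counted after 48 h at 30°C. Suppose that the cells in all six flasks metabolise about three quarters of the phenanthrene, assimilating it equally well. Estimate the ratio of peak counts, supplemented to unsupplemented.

My plates count colony-forming units, so I start with what could build more cells. Metabolising 150 mg/L of phenanthrene, which is 94% carbon, supplies about 140 mg/L of carbon in every flask.

Could NADH raise the count simply by being food? It is about 38% carbon, so 10 mg/L adds at most 4 mg/L, roughly 3% extra. Its nitrogen and phosphorus should matter little in an ordinary mineral medium that supplies both. To double the yield as a carbon source, it would need a dose more than thirty times higher.

I also consider the tryptone and yeast extract carried over with the inoculum. They might contribute roughly tens of milligrams per litre, but they are partly spent and equal in both groups, so they only push the ratio closer to one.

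Finally, colonies could misrepresent biomass if NADH changed clumping or culturability. I have no good reason to expect a large effect from about 15 micromolar of a labile, poorly permeant compound when phenanthrene use is the same. Faster growth alone would mainly bring the peak forward.

I estimate a ratio of about 1.0, or roughly 1.03 if the NADH is fully consumed, which plate counts would not distinguish from no effect.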